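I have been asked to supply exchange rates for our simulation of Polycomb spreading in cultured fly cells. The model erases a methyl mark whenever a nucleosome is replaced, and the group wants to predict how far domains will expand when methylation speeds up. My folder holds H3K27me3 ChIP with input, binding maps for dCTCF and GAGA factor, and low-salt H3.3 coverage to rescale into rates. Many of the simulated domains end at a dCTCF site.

Those dCTCF sites at the domain ends are what catch my eye. H3.3 follows exchange across most of the genome, but there it tends to peak while labeling of new histones dips. Rescaling the coverage would put a fast eraser where replacement is probably slower than in the surroundings, and my simulated domains might stop at a barrier I had invented.

I therefore need CATCH-IT metabolic labeling and nucleosome density for these cells. I will align the edges with euchromatin on the right, sort them by proteins bound within 1 kb, and compare labeling under each group's H3.3 peak with its flanks. GAGA factor sites, where the two should climb together, will check my processing. Relative rates will come from labeling, once I have allowed for missing nucleosomes.

Until then, I will leave the boundary rate free and include values below the neighboring rate. The evidence is only averaged profiles from a single line, so I have no defensible magnitude. If predicted spreading changes across that range, the prediction must wait for the measurement.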